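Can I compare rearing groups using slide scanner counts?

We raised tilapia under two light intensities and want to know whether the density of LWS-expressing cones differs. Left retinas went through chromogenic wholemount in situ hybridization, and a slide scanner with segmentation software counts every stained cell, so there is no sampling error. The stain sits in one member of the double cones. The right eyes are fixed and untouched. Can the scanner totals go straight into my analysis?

I would take the densities from your right eyes. Hybridization can apparently remove photoreceptors whatever the readout, and even an exhaustive scan cannot count missing cells. Uneven loss could pass for a rearing effect. Use the stained retinas to confirm, in both groups and all regions, that virtually every intact double cone has exactly one positive member. Where that holds, flatten the unhybridized retinas and count double-cone pairs by morphology. Pairs per mm² then equals LWS cells per mm². The size of the loss is poorly established, so check it by dividing stained density by pair density in matching regions.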